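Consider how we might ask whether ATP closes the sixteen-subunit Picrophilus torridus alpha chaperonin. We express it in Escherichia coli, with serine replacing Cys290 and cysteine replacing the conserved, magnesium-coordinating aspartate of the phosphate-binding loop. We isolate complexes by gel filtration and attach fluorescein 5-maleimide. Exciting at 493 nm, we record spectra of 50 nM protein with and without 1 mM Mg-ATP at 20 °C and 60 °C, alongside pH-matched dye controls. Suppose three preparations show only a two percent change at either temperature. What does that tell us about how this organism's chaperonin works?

Let's start with supply. We have 1 mM ATP against at most 0.8 μM sites, if 50 nM means complexes. Even at a rough ten turnovers per site per minute, ten minutes consumes only 8%, so depletion won't explain a flat signal.

Now we look at the substitutions. Cys290 to serine is conservative, but the aspartate we replaced coordinates the magnesium needed for productive ATP binding and hydrolysis. We have removed it from all sixteen subunits and attached a dye roughly as large as ATP at the nucleotide pocket. We should expect activity to fall by orders of magnitude, and neither excess ATP nor heating to 60 °C restores the missing ligand. Gel filtration only shows that the subunits assemble.

Could closure also occur without changing fluorescence? Yes, since our dye controls address pH effects without showing that this position reports movement. Still, a disabled ATP site is the likelier explanation.

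So the two percent tells us essentially nothing about whether the native chaperonin closes. We should restore the aspartate, move the label to an exposed apical position, confirm that the labelled protein retains wild-type ATPase activity at 60 °C, and check closure independently by protease protection or electron microscopy.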